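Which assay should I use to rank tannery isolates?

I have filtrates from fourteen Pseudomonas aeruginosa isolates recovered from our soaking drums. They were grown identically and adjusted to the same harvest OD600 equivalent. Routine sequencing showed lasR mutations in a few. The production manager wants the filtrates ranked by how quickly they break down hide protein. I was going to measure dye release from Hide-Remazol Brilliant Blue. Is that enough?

Yes, it is. The lasR mutations would matter to your choice of substrate if you wanted to label isolates as having intact or reduced LasR-regulated protease activity. A deficient isolate can still give a strong hide signal, so those labels should rest on casein and elastin. Your manager is asking about hide breakdown itself. A mutant filtrate that digests hide quickly belongs near the top of your ranking.

Give every tube the same mass of substrate and the same volumes of buffer and filtrate. Shake at a fixed temperature for a fixed time, pellet the remaining powder, and measure the released dye at 595 nm. Subtract a sterile medium blank, and include heated filtrate as a negative control. Use dilutions of a strong filtrate to find the working range and convert the readings to relative activity. Then rank the means from replicate cultures, treating differences within the scatter as ties.

Head the column "hide powder degradation" and draw no conclusion from it about LasR function.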